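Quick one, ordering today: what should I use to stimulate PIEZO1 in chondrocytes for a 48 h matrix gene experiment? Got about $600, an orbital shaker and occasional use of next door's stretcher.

Order Yoda1. It is the simplest way to stimulate PIEZO1 over 48 hours, and 5 to 10 mg should leave money for PIEZO1 siRNA and a non-targeting control to test whether the effect depends on the channel.

Make a 10 mM stock in DMSO and freeze small aliquots. Pilot 0.5, 1, 2 and 5 µM with matched DMSO at 0.1% or less, refreshing at 24 hours. Dilute into warm medium and mix immediately, because it precipitates easily. Sustained activation can harm chondrocytes, so check viability and take the lowest effective dose. If continuous exposure is toxic, try one hour daily.

Measure ACAN, COL2A1, SOX9, MMP13 and ADAMTS5 at 6, 24 and 48 hours. Use early-passage cells, since dedifferentiation can swamp your effect. Yoda1's slow effects often disappear with PIEZO1 loss, but not always, so include verified knockdown at each time and credit the channel only with what it removes. Anything left could be residual channel or off-target activity.

The stretcher is the better choice if your claim is about mechanical loading. With occasional access, save it for a follow-up with knockdown, starting around 10% strain at 0.5 Hz for a few hours, and budget for compatible coated plates. I'd skip the shaker, as its shear varies across the well and isn't specific to PIEZO1.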